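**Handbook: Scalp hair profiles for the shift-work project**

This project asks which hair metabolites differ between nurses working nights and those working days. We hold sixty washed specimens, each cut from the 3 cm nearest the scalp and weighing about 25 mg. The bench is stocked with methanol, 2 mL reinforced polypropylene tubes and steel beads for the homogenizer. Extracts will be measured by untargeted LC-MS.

Steel beads will be striking polypropylene, and even reinforced walls get scratched. Methanol pulls contaminants out of those walls, raising background and potentially suppressing signals that blank filtering cannot restore. **Never add extraction solvent to the used milling tube.**

1. Rinse new milling tubes with methanol three times. Give the beads three water washes and three isopropanol washes, then dry both fully. This removes surface residues, although it does not prevent scratching.
2. Dry the hair under vacuum to constant mass, allowing about five hours. Hair that feels dry may be roughly 8% water.
3. Snip it and mill with three beads for about 30 seconds, without solvent, which impairs grinding. Adopt the shortest time at which blank-filtered feature counts plateau.
4. **Transfer the dry powder, without beads, to a clean, tared tube and record its mass.** This is the decisive step. Abandon whatever sticks, because scraping or rinsing would bring contaminants along.
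5. Extract in 1 mL of methanol by sonicating for one hour in an ice bath, which keeps the sample cool.
6. Spin until clear and move a fixed volume to a fresh tube, so every specimen contributes the same fraction.
7. Concentrate by vacuum evaporation at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and load into a glass insert.
8. Set the injection volume with pooled extract to obtain the most features with little saturation.
9. Process blanks identically, including milling and a mock transfer. Remove features below three times their blank intensity as likely background.
10. Divide intensities by the mass from step 4. Starting mass would count hair that was never extracted.
11. Inspect specimens for polymer series, since debris may follow the powder and empty tubes may wear differently.
12. Compare feature counts and total signal between transfer blanks and blanks extracted in milled tubes. Evidence for transferring is sparse, so we must establish the gain with our own consumables.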